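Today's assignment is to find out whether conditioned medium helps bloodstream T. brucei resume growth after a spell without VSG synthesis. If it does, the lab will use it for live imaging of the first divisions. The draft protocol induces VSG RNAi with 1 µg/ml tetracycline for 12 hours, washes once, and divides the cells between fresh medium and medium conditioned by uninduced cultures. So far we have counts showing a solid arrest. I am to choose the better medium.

The detail that stands out is 1 µg/ml followed by a single wash. That is roughly 500 times what a VSG arrest can require, so a residue of just 0.2% could still be fully inducing. Both media might look useless because the RNAi never switched off. I don't know that the wash would fail, but I can reduce the risk before comparing anything.

I'll change to doxycycline, with 0.3 ng/ml as my first guess. Its potency sounds wrong for a washout, yet at such a trace it can stop growth completely and still let cells return. Tetracycline at around 2 ng/ml is described as more erratic, which would muddy a comparison across days. Support for both figures is limited to one line, so I must check ours.

I'll begin by making all media with tetracycline-free serum. Flasks will receive 0, 0.03, 0.1, 0.3, 1 or 3 ng/ml doxycycline, and another will receive the draft's tetracycline. The working dose will be the smallest that arrests as well as that last flask in every run.

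Next I'll expose about 3×10^5 cells/ml to that dose for 12 hours. I'll pellet them and wash in 20 ml as one batch, so both arms inherit the same residue, then split them into the two media with selection maintained and no inducer.

I'll take counts and VSG mRNA samples over at least three days, without worrying about a flat first day.

At the split I'll also set up tenfold dilution plates in each medium, including washed, uninduced cells. Dividing −ln(fraction of empty wells) by cells seeded per well gives cloning efficiency. Normalising to each medium's own control separates better recovery from generally better cloning, and warns the microscopists if most cells will never regrow.

Last, I'll add 1 µg/ml tetracycline to the recovered cultures. I'll only credit a medium with improving recovery if its cells arrest again like the original line.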